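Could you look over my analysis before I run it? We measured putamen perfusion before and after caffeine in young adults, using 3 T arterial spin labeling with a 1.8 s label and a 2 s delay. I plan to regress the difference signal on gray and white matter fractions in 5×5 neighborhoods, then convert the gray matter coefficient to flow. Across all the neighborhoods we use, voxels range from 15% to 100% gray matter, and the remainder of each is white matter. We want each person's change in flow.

Gray and white matter together fill every voxel entering your fits, so your two-tissue model is appropriate.

Trouble arises when a neighborhood contains cerebrospinal fluid, as it does along cortex or around the choroid plexus. Labeled water persists in that fluid, and without a third column its signal inflates the gray matter estimate. Your neighborhoods contain none. The extra column would be all zeros, with no coefficient to estimate and no bias to remove.

Go ahead as you proposed:

1. Align the fraction maps with each session's difference image.
2. Find the least-squares solution of ΔM = pGM·mGM + pWM·mWM in each neighborhood, where pGM and pWM are the gray and white fractions and the m values are their unmixed signals. Your spread of fractions helps separate the two.
3. Convert mGM to flow with your standard single-delay equation and M0 calibration.
4. Average over the same putamen mask in both sessions, and subtract each person's baseline from their value after caffeine.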